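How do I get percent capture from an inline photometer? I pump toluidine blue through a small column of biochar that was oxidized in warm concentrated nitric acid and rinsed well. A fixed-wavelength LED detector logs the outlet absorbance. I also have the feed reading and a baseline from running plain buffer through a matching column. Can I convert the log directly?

A fixed-wavelength detector cannot distinguish less dye from dye whose band has moved. Nitric-oxidized char can bleed fragments after rinsing, and these apparently bind dye and red-shift it by around 35 nm. Escaping dye would then look partly captured, and your buffer baseline cannot correct that.

Hold off on percentages. Collect early, middle and late fractions from both columns, scan them, and subtract the corresponding buffer traces. Compare peak position and shape with the feed, and check that dye added to blank effluent reads normally. Convert the log only if both checks pass. Otherwise, use chromatography validated by spike recovery.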